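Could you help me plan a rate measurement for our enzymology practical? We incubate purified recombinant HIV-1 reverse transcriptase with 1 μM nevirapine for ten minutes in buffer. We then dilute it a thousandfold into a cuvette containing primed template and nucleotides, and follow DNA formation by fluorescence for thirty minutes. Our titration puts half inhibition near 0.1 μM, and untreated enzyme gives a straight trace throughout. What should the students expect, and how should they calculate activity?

They should expect a rate close to the untreated rate, and an ordinary straight-line fit will do.

Slow recovery is a concern when cells have spent hours in concentrated nevirapine and then receive a medium change. There, drug might be retained, stalled particles can decay, and the cells might respond to treatment. Your reaction contains purified enzyme in buffer. It has no cells or particles, and you know the final drug concentration from the dilution.

I would run the practical this way.

1. Have the students calculate the remaining inhibitor. A thousandfold dilution of 1 μM leaves 0.001 μM. Using relative rate = 1/(1 + C/K), with C as that concentration and K as 0.1 μM, they should predict about 99% activity.

2. Prepare a control with the same enzyme concentration, solvent, incubation and dilution. This accounts for any activity lost through handling. Include a blank without enzyme to measure fluorescence drift.

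3. Bring the reaction mixture to assay temperature, add the enzyme, mix and start recording. Use the moment of dilution as time zero. Run each condition in triplicate so that students can see the pipetting scatter.

4. Fit the linear portion of each trace, leaving out any brief settling after mixing. Use the same interval for treated and control samples, and subtract the blank slope from both.

5. Divide the corrected treated slope by the corrected control slope and multiply by 100. If you want absolute rates, convert fluorescence with a product standard curve made in the same buffer.

6. To demonstrate that the drug works, include a cuvette whose final nevirapine concentration is 1 μM. The same formula predicts about 9% activity there.

Students can read the return to roughly full activity as the usual evidence of reversible inhibition. The predicted 1% difference will probably be smaller than their experimental error, and your thirty-minute recording is sufficient.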